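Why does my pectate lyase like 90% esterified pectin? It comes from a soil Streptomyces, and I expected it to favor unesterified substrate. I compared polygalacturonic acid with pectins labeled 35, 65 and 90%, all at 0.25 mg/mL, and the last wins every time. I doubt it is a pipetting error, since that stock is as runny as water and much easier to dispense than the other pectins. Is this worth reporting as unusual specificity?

That runny stock suggests short chains. Lyases often act faster on fragmented pectin, and size can predict their rates better than esterification does. The relationship is correlational and has exceptions, so test it with your enzyme.

Put all four substrates through size-exclusion chromatography with pullulan standards and compare number-average molecular weights. Check the labels too, by measuring moles of methanol released on saponification per mole of galacturonic acid. If your winner is unusually small, substitute a highly esterified pectin that matches the others in size. Alternatively, assemble about fifteen products and regress rate on standardized methylation, its square, size, galacturonic acid and acetylation. Size and methylation must not be strongly correlated, and the conclusion should survive removing any one product.

Also go beyond 0.25 mg/mL. Esterification frequently has a much larger effect on Km than on Vmax, so the winner can change with concentration. Titrate three similarly long pectins, about 0, 55 and 80% methylated, between 0.01 and 2 mg/mL, and fit v = Vmax·S/(Km + S). Report unusual specificity if Km and Vmax/Km back up the size-controlled comparison.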